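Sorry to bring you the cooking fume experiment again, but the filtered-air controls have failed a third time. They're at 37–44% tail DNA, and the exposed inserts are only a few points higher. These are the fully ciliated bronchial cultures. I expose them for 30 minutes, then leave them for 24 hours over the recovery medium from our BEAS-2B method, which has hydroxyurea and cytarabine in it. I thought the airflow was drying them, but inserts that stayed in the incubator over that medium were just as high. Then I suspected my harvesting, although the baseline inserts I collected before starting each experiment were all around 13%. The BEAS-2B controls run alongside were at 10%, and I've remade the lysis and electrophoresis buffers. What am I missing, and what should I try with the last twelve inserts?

The likeliest culprit is too much hydroxyurea and cytarabine. Your incubator controls clear the airflow, and your baselines clear the harvesting. Differentiated bronchial cultures can accumulate breaks under a block that monolayers tolerate, typically 1 mM hydroxyurea with 10 µM cytarabine. Check your recipe and try 0.25 mM with 2.5 µM, which can still trap repair.

Keep six inserts in the incubator for 24 hours in their usual maintenance medium: two without inhibitors, two at the reduced strength, and two at your current strength. If only the last pair is high, use the reduced block, expecting controls around 20%. If all are low, blame the BEAS-2B base medium.

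Use the other six for three air and three fume exposures, harvesting after 24 hours in maintenance medium with the reduced block. If that strength still raised the background appreciably, harvest after four hours to catch early repair, or omit inhibitors, harvest promptly and run gels with and without Fpg to detect oxidised bases.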